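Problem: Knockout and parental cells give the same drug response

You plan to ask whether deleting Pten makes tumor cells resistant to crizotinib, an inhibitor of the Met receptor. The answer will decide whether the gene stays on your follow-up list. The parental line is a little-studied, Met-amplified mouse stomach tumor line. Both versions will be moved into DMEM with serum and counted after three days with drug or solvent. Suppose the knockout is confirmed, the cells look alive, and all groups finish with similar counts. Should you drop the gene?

The usual first move is to raise the drug dose. That risks off-target toxicity and leaves the main question open: did the parental controls grow at all? You can detect acquired resistance only under conditions where the parent grows and the drug suppresses it.

One Met-amplified line from a recurrent mouse mammary tumor does not proliferate without hepatocyte growth factor (HGF), the receptor's ligand, even in serum. Once HGF is provided it grows, and crizotinib inhibits it. If your stomach line has the same need, the matching counts say little about Pten. Other labs' results go both ways, so find out as follows.

1. Wash parental and knockout cells to remove any HGF carried over from earlier media.
2. Seed replicate wells and obtain a starting count for each version.
3. Give each version solvent alone, 500 nM crizotinib alone, 250 ng/mL HGF plus solvent, or HGF plus crizotinib.
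4. After three days, count and compute doublings as log2(final count/starting count).
5. For each version, compare the two solvent groups to see whether it needs HGF.
6. Within each medium, compare drug with solvent to see how much of each version's growth survives treatment.

Use the parent's behavior to choose the assay conditions. If it grows in neither medium, fix the culture and hold off on the gene. If it grows equally well in both, omit HGF. If HGF helps without being essential, compare the versions in both media. If HGF is required, maintain the cells with it and include it for both versions during treatment.

A parent that grows well but ignores crizotinib cannot answer this question, so switch to a sensitive line in that case. Once you have a growing, inhibited parent, keep Pten on the list if the knockout retains clearly more of its growth under the drug, and drop it for this line if both are suppressed alike.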